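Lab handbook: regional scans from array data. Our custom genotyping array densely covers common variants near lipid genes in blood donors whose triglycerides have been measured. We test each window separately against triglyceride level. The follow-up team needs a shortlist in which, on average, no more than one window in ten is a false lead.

1. Build sequential knockoffs as synthetic controls. Regress each variant in turn on neighbors outside its tightly linked cluster and their existing knockoffs, then add permuted residuals to the fit. With marginal p-values, even 50-state hidden Markov knockoffs can exceed the target false discovery rate, including for common variants.
2. Score real and knockoff windows identically, because the knockoff filter estimates errors from control wins.
3. Run hundreds of simulated traits through everything, because validity depends on generator and score together. The fraction of selections lacking causal variants should average at most 0.10, counting empty lists as zero.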